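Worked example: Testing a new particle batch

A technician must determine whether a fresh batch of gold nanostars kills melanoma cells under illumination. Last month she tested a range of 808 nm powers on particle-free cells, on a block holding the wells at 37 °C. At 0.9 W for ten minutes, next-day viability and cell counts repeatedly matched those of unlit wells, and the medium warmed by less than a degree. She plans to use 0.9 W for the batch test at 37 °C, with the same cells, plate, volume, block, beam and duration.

A hasty report would credit every lost cell to photothermal heating, although a fresh batch can be toxic in the dark. The ordinary four-group comparison separates these effects, and it can proceed at 0.9 W.

An inherited power becomes suspect when it was established at room temperature and is then used at 37 °C. Limited evidence suggests that tolerance can fall three- to fivefold despite slight bulk warming, which calls for a new titration from a tenth of the old setting. Here, however, the power was established at 37 °C, by measuring cell survival under identical conditions. There is no reason to lower it or titrate again.

The technician proceeds as follows.

1. She tests several nanostar concentrations without light and selects one that leaves viability intact.
2. She seeds replicate wells for four groups: untreated, laser alone, nanostars alone, and nanostars with laser.
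3. She loads the two particle groups and washes all wells alike, removing unbound material.
4. She brings the plate to 37 °C and exposes the two laser groups to 0.9 W for ten minutes. All groups spend equal time on the block.
5. At 24 hours she measures metabolic signal and calculates percent viability as 100 × (sample − blank) / (untreated − blank). She also counts cells and stains for death, because a depleted well may contain few visibly dead cells.
6. She performs the experiment three times, noting the starting temperature and the irradiance, which is power divided by beam area.

If only the combined group loses viability, the batch works as a photothermal agent in this culture system. The routine laser-only group provides a continuing check on the setting and should remain at about 90% viability or above. The conclusion applies to cultured cells and does not establish a safe exposure for tissue.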